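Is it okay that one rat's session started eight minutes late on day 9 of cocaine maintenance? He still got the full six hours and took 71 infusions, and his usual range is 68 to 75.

Yes, that's fine. He got the full six hours, and 71 infusions is right in the middle of his usual range. Eight minutes is ordinary day-to-day variation and too small a shift in time of day or time since his last session to matter.

Note the actual start time in the log, keep day 9 in the analysis, and run him at the usual time tomorrow.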